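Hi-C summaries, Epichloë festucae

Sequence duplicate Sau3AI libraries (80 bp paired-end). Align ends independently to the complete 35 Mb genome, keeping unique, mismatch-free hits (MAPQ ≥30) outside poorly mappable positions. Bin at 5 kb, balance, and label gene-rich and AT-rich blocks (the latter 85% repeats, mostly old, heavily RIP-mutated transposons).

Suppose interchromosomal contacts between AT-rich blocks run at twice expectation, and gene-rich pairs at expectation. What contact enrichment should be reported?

Suppose the twofold figure were wrong even though both libraries agreed. I would look for an error they share, and alignment comes first. If one end of an ordinary short-range pair were assigned to a related transposon on another chromosome, it would create a false contact specifically between AT-rich blocks. Balancing would not remove that, and because short-range pairs are abundant, a modest error rate could matter.

But does 85% repeat content mean ambiguous sequence here? RIP introduces many C-to-T changes, differently in each copy, so old, heavily mutated transposons are quite distinct. At a rough divergence of 10%, an 80 bp read differs from another copy at about eight positions. To be misplaced, it would have to match the wrong copy perfectly and beat its true origin convincingly. The complete assembly means that the true origin is available, and the mappability and MAPQ filters remove young, near-identical copies. I cannot see enough errors surviving to double the signal.

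My other thought is digestion. AT-rich, RIP-mutated DNA has fewer GATC sites, and cytosine methylation can block Sau3AI, so these bins may yield fewer reads. That is mainly a difference in each bin's visibility, which is what balancing corrects. Very sparse bins will be noisy, but pooling many block pairs limits that. To produce this result, the bias would have to favour AT-rich partners specifically, beyond their individual coverage, and low site density gives no good reason to expect a twofold preference.

I would report approximately twofold enrichment of interchromosomal contacts between AT-rich blocks over the balanced interchromosomal expectation, with gene-rich pairs at about onefold. This applies to the mappable portions of the blocks and supports their preferential association in the nucleus. It needs no discount for repeat content.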